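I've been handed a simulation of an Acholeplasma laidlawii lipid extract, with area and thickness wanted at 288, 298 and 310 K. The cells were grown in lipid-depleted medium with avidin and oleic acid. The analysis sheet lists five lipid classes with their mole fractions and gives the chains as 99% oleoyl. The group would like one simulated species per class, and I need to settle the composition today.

My default is to take the commonest species in each class, and its weakness is that it can leave a cold bilayer too ordered. That happens when the choice inflates the saturated fraction or throws away minor chains whose differing lengths and kinks frustrate packing. I would then rebalance saturation, with a doubly kinked lipid if necessary, and move an 18:1 double bond from Δ11 to Δ9. Labs disagree on how well that works, so it would need checking against the complete mixture.

Is there any variety to lose here? The sheet says 99% oleoyl. Putting oleoyl at every position reproduces almost the entire chain pool, and saturation can be off by only about one percentage point. The double bond already sits at Δ9. I have nothing to compensate for.

So I'll use the dominant native species of each class at its measured mole fraction. I'll confirm that the glycolipid parameters are suitable, equilibrate at each temperature, and check that area and thickness have stopped drifting before averaging over replicates.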